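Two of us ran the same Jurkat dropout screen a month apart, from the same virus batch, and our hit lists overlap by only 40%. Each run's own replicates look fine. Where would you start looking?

I'd start with the hit calling, because two good screens can overlap by only 40% when many genes sit near the cutoff. Put both sets of raw reads through one pipeline, plot the gene log2 fold changes against each other, and highlight core essentials and nontargeting controls.

- If effects agree and the disputed hits are borderline, it's thresholding. Analyze the runs together with run as a blocking factor.
- If one run shows uniformly weaker depletion, compare population doublings, selection and Cas9 activity. Rescale by a single factor only if the plot is straight, since strong depletion can level off in a longer run. If it bends, judge disagreements by their distance from a smooth fitted curve. Next time match doublings, usually 12 to 15, using the same tested Cas9 stock.
- If there is broad scatter, including among controls, suspect a bottleneck before the replicates were split, which would leave them agreeing nicely. Check early counts, and use separate transductions at an MOI near 0.3 with at least 500 cells per guide.
- If whole pathways differ, compare serum lots, peak cell density, passage number and mycoplasma status.

Check that you both used the same kind of reference, too, since plasmid and post-selection baselines give different lists.

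If it's still unclear, favor the run that better separates essential from nonessential genes, and test ten disputed genes with two guides each in a competition assay from one fresh thaw.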